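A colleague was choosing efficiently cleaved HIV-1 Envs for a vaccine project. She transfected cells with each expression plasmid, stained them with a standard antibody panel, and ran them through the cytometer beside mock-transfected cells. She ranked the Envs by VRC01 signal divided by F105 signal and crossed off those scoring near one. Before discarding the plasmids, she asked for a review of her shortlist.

Most people would start with that ratio, but she should revisit her rejects. A shielded CD4 binding site can leave both stains near background on an abundant, cleaved Env, even one that VRC01 neutralizes. She should measure expression elsewhere on the protein, with 2G12 and PGT121. After subtracting mock fluorescence, she should divide PGT151 and F105 separately by a marker that binds, taking cutoffs from cleaved and uncleaved controls treated identically. Any Env with strong cleavage-dependent PGT151 binding and weak F105 binding returns to the shortlist for biochemical confirmation, however faint its VRC01 staining.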